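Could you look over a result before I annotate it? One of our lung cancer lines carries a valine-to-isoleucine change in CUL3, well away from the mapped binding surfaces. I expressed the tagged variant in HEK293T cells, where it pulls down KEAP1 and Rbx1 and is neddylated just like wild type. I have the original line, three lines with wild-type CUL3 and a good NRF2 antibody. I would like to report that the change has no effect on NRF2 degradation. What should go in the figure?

The figure needs evidence about NRF2 itself. Even a mild, distant cullin change can pass your three checks yet impair degradation, apparently by loosening the adaptor's hold on substrate.

1. Titrate wild-type CUL3 to a nonsaturating dose that clearly lowers NRF2. Compare vector, wild type and variant at matched CUL3 and KEAP1 expression. From normalized NRF2 levels, calculate (vector − variant)/(vector − wild type). One means normal activity and zero means none.
2. In all three conditions, briefly block the proteasome to equalize NRF2, pull down KEAP1 and compare NRF2 per recovered KEAP1. Otherwise, accumulated NRF2 could disguise weak binding.
3. Deplete CUL3 and KEAP1 separately in all four lines. If effective knockdown raises NRF2 only in the wild-type lines, your line's pathway is probably already inactive. Sequence its KEAP1 and NRF2 degrons too.
4. Confirm any defect through half-life, ubiquitination, mRNA and wild-type rescue.

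Give steps 2 and 3 the most space. Evidence for this kind of defect is limited, so your variant may well prove neutral.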